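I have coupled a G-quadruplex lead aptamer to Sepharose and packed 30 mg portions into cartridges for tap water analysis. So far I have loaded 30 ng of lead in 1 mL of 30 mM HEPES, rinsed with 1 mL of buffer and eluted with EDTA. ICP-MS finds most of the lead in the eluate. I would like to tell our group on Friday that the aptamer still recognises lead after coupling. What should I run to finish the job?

A report based on that recovery would credit the aptamer with binding that unrelated DNA could also provide. In dilute HEPES, the backbone and support hold divalent metals regardless of sequence. You need a medium that suppresses this background.

Pack a matching poly-T cartridge and treat both alike:

1. Condition with 5 mL of 5 mM MgCl₂, pH 6.0, at 4 °C, leaving out the HEPES.
2. Load 30 ng each of lead, cadmium and cobalt in 1 mL of that cold solution. Check the pH after spiking.
3. Wash with 5 mL of the cold medium, since 1 mL distinguishes the cartridges less well.
4. Elute at room temperature with three 250 µL portions of 1 mM EDTA, pH 6.0, pausing seven minutes for each.

Measure all three metals in the flow-through, wash and eluate. You can claim recognition if the aptamer eluate holds roughly 80% of the lead with little cadmium or cobalt, while poly-T yields about 10%. Any copper in your tap water will still accompany the lead.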